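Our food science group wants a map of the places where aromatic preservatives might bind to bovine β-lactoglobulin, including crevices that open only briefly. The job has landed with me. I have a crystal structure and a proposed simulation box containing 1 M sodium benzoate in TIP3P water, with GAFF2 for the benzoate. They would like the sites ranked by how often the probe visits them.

Before counting visits, I need to know whether benzoate travels as separate molecules. Like charges do not guarantee that for concentrated aromatics, as protonated isoindoline can stack in this force field. Clumps would starve some crevices of probe and could make others look crowded. I do not know whether this anion behaves the same way, so a short unaltered run comes first.

My warning signs will be durable stacks and a prominent 3.5–6 Å feature in the centroid-to-centroid radial distribution. Without them, I can keep the proposed model.

With them, I will build a neutral dummy particle into the centre of every ring. It gets a 12–6 potential with other dummies, starting from Rmin = 12 Å and ε = 0.0001 kcal/mol, and its Lennard-Jones terms with all remaining atoms are set to zero. That makes stacking expensive while leaving the probe–protein potential intact.

Since I am borrowing those numbers from another molecule, I must see the feature disappear and the curve tend to one before mapping the equilibrated frames. I will also flag roomy sites, where the correction could exclude a second benzoate and lower the ranking.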